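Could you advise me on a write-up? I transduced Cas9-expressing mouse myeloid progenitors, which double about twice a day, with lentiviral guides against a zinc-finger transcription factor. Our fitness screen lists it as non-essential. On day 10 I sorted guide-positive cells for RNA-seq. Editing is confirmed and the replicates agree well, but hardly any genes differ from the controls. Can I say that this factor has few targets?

Not yet, because a day 10 null is inconclusive. A large response can appear on days 3–5 and vanish by about day 7, even for a non-essential gene. Sorted pools still contain functional cells that may overtake the knockouts, or the knockouts may compensate. Good replicates and confirmed editing exclude neither.

Repeat with a day 4 harvest and time-matched controls (an essential gene would call for day 2). Evidence for this fading is mixed across labs, so check your line by also collecting days 3, 5 and 7, measuring frameshifts each time.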